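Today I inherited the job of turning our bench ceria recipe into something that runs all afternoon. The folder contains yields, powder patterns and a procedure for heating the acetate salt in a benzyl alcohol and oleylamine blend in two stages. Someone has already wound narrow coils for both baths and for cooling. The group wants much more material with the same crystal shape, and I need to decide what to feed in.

If I send only the reaction blend through, I should expect a blockage. I'll tee in water before the heat, at 1.5 mL/min to the blend's 2 mL/min. It will boil, which I want, since steam probably shoves the droplets onward as they react. That means I'll skip any pressure regulator and tie the open end into a vented jar behind the hood shield. The mechanism is unproven, so I'll watch whether collection stays steady. I'll also image the product, expecting the same shape in larger crystals.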